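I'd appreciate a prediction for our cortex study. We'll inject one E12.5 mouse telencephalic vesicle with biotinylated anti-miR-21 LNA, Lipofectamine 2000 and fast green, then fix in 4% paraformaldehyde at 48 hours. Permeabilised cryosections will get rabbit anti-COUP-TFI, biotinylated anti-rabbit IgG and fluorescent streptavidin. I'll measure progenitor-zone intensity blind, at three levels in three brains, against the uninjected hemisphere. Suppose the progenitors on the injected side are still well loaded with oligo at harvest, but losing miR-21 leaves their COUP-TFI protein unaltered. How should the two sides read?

The step that concerns me is the streptavidin, because it will bind biotin on your oligo as well as biotin on the secondary antibody. You are assuming the progenitors remain well loaded, and fixation should retain a good share of that oligo among cross-linked proteins. Permeabilisation then makes it accessible. Transfected oligo can be abundant relative to a transcription factor, and it will be concentrated beside the ventricle, exactly where you are measuring. Some will be in cytoplasmic puncta, but LNA oligos can also enter nuclei, so a nuclear mask won't reliably exclude it.

Endogenous biotin matters less, since it should contribute equally to both sides. Oligo could also spread through the connected ventricles, which would narrow the difference, but would erase it only if both sides became similarly loaded.

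I therefore expect the injected side to read brighter despite unchanged COUP-TFI, probably in patches following uptake. That would mimic the derepression you might expect from inhibiting miR-21, and could reproduce across all three brains. Its size depends on how much accessible biotin remains.

I would switch to a directly fluorescent anti-rabbit secondary, with which the two sides should read about equally at matched levels. Also stain an adjacent section with streptavidin alone, where an injected-side signal would confirm the artefact. If you need biotin amplification, block with unlabelled streptavidin and then free biotin before the antibodies, and verify that sections without primary are blank on both sides.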